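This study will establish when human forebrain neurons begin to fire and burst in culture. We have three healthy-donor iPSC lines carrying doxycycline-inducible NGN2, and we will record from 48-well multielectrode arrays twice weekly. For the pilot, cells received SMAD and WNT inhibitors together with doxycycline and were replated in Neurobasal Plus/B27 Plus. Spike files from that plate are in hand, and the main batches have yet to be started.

A time course drawn from the pilot could label posterior-like neurons as forebrain. Immediate exposure to Plus medium shifts young NGN2 neurons posteriorly while leaving them able to fire, and inhibitors given alongside doxycycline add little forebrain character. The pilot will therefore serve only to tune spike detection.

For the main batches, we will replate in standard Neurobasal with B27 without vitamin A and introduce Plus seven days later. Patterning will finish before the two days of doxycycline, using six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2.

A batch will enter the analysis once sister wells, two weeks after replating, show FOXG1 and TBR1 in roughly 80% of cells, with low HOXA1 and PRPH. Because support for this schedule is narrow, each line will also be checked with immediate, delayed and no Plus.

We will plot firing and burst rates by donor through at least week seven, since week five may precede the plateau. Cells will be reported as telencephalic, as specifically cortical identity is less certain.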